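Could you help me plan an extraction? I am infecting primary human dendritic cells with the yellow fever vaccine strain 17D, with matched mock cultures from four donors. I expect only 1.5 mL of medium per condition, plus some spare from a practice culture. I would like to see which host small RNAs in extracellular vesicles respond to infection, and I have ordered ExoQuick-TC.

Your reagent will also collect 17D particles, adding their RNA to the infected samples alone. Plan to break them with heat while RNase is present. Vesicles withstand warming better and can shelter their own RNA.

1. Start with the practice medium, since this approach is unproven for yellow fever. Clarify at 4°C and 5,000 × g for 60 minutes, then divide it into three.
2. Keep one portion untreated. Incubate the others at 56°C for 60 minutes, adding 1 U/mL RNase A to one beforehand. Avoid detergent.
3. Spin at 4°C and 3,000 × g for 15 minutes, then precipitate the supernatants.
4. Maintaining containment, assay the pellets for plaques and viral RNA. Require both in the untreated portion and neither after the combination. Expect heat alone to leave trace RNA.
5. Confirm vesicle survival with electron microscopy, an RNA dye, and CD9, CD63 and Hsp70 blots.
6. If these checks pass, give every donor sample, infected or mock, the combined treatment, and lyse the well-drained pellets directly in strong denaturant.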